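When does a chromosome count as mended? In Arabidopsis repair mutants, chromosomes can look whole during the first meiotic division and fall apart in the second, probably because sister chromatids hold the fragments in place until then. Score early and you exaggerate repair, since looking whole demands less than being whole.

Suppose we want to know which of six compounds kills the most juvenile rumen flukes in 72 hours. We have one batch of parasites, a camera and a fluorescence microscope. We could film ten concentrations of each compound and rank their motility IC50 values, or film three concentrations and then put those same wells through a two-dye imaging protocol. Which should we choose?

The first design lets a lesser achievement represent a greater one, so it credits everything that gets only partway. A motionless fluke is our whole-looking chromosome, and we might crown a compound that merely paralyses. Waiting exposes the broken chromosome, but more filming cannot tell paralysis from death.

Juvenile liver flukes can lie alive for days at roughly a thousand times a drug's motility IC50, while a weaker immobiliser kills them. For rumen flukes that is a suspicion, so take the second design. Use fluorescein diacetate and propidium iodide, first checking that untreated juveniles stain green and heat-killed ones red. Rank killing by the stained counts, and report the films as motility inhibition.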